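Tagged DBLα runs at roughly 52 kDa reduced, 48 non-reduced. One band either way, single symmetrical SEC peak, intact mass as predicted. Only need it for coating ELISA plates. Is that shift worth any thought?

No, that shift is what you'd expect. DBLα domains have several internal disulphides, which keep the non-reduced protein more compact in SDS, so it runs a little faster. With one band, a symmetrical SEC peak and the right mass, you have no sign of disulphide-linked multimers, aggregation or clipping.

Go ahead and coat. A good starting point is 1 to 2 µg/ml in PBS, 50 to 100 µl per well, overnight at 4°C. Keep reducing agents out of the buffer to preserve conformational epitopes, and freeze the stock in single-use aliquots. If your sera were raised against a protein with the same tag, include an unrelated tagged protein as a control.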